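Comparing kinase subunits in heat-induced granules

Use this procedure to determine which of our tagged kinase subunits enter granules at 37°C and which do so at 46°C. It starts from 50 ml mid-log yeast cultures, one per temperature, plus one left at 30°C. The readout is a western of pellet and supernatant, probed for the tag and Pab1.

1. Divide each culture into two 25 ml portions when stress ends, fixing a little for imaging. Harvest one portion immediately. Alone, this native sample can mislead, because subunits recruited at 37°C may detach during extraction even though Pab1 sediments.
2. Add 0.7 ml of 37% formaldehyde (1% final) to the second, hold in ice water for 1 hour, quench with 0.1 M glycine and wash. This is the critical step, since fragile contacts must be secured before cells break.
3. Bead-lyse at 4°C. Spin for 10 minutes at 2,000 × g to remove debris, then 10 minutes at 10,000 × g to collect granules.
4. Heat both fractions in sample buffer (95°C, 20 minutes) to release crosslinked proteins.
5. Judge pellet-to-supernatant ratios against matching 30°C samples to allow for nonspecific trapping. Pelleted Pyk1 calls for gentler fixation and a check for intact cells.
6. Read blots alongside focus counts, because this fixation is not widely validated. Native enrichment indicates stable association, whereas foci with enrichment only after fixation suggest a labile one.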